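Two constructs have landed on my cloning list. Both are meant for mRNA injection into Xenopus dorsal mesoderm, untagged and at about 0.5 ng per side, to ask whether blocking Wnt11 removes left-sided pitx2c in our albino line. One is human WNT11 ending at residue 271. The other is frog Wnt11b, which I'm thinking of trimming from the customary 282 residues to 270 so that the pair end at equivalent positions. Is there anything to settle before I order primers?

Equivalent endpoints don't make equivalent inhibitors. In Xenopus embryos given mRNA, removing 12 residues from the traditional truncation strengthens human WNT11 but weakens frog Wnt11b. My tidy pair would include a weakened frog reagent, and normal pitx2c in that group could mislead me.

The pair that roughly matches in strength is human 271 and frog 282. I'll give each its native ending, inject both sides at the 4–8 cell stage, and include full-length Wnt11 and injection controls. At stages 30–32 I'll sort pitx2c into left, right, bilateral and absent. Loss of expression is the inhibitor's commonest defect, while surplus Wnt11 mainly makes it bilateral.

My benchmate asks, "Does anyone know why the same trim does opposite things?"

Only in part. The longer human form accumulates less protein, which probably explains its weakness, although each molecule could also be less active. The frog protein's opposite response remains unexplained. My choice holds whatever the mechanism, so I'm ordering primers for human 271 and leaving the frog construct at 282.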